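A fly geneticist naturally assumes that a normal-sized PCR product, after a transposon leaves a gene, means the gene is restored. Yet such a line can lack detectable protein, possibly through a small distant lesion, so a useful mutant gets discarded.

Vaccine developers may likewise demand measurable particles from antigens fused to assembling peptides. An apparently unassembled fusion can still raise strong antibody responses, perhaps by clustering in tissue. Both screens demand something that real successes can lack.

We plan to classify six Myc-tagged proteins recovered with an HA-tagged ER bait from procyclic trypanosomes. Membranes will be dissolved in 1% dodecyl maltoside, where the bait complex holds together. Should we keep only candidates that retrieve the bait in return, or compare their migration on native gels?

The first option also makes one sign compulsory, so atypical members will go uncounted.

| Required sign | Possible loss |
|---|---|
| Altered PCR size | True mutant |
| Particles | Effective antigen |
| Reverse pull-down | Genuine subunit |

Choose native gels, because real subunits can precipitate one way only, possibly through tag burial. Experience differs between labs, so check both directions yourself. Include untagged cells, since anti-HA alone can give a band near 720 kDa. Accept candidates that reproducibly migrate with the bait and specifically co-precipitate in either direction.

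The gel can miss members too, as detergent may strip one from an otherwise intact complex. If a band is absent, titrate the detergent down before retagging, excluding the protein or calling it merely associated.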